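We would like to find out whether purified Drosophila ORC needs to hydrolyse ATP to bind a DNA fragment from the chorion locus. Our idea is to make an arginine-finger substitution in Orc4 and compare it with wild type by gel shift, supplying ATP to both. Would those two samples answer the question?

They could mislead you. In budding yeast gel shifts, that mutant loses ATP's roughly sevenfold stimulation of binding even though hydrolysis is unnecessary. The default there is wild type with ATPγS, which binds about normally. For flies, check first. Compare identically handled mutant and wild type, with and without ATP, alongside wild type with ATPγS, in your buffer at subsaturating ORC. Exclude Cdc6 and Mcm2–7, because ATPγS inhibits them too and would not isolate ORC. Use only an option whose binding matches wild type with ATP.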